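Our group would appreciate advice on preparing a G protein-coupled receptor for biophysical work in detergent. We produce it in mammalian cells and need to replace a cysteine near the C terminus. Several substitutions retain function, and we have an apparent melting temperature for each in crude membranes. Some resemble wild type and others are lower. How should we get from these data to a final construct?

Carry every functional substitution forward. Shortlisting from membranes is risky because removing a palmitoylated cysteine may do its damage only after extraction, while another mutation's apparent penalty may largely vanish.

Begin with small parallel purifications, including wild type, in the final detergent at matched ligand and cholesteryl hemisuccinate concentrations. Incubate at a temperature where wild type measurably decays, trying 40–42 °C first. Collect aliquots on ice and express each background-subtracted activity as a fraction of the unheated value. Where this order conflicts with the membrane order, follow the purified samples.

Next, establish which cysteine carries palmitate, as neither its position nor your melting data can tell you. Analyze tryptic or chymotryptic digests by tandem mass spectrometry, omitting reduction and alkylation, and search for cysteines heavier by 238.23 Da. The modification is easily lost, so treat negatives cautiously. Retain any mapped site, along with N-terminal glycosylation.

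Finish by testing the construct for the time and at the temperature your experiment requires. The evidence for reversals is narrow, and only your own comparison will show whether your receptor is affected.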